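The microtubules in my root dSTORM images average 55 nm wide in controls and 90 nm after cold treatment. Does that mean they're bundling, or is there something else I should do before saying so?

It could be bundling, but width alone doesn't establish it. Your 55 nm is typical of a single microtubule coated with primary and secondary antibodies, and 90 nm would fit two side by side. However, poorer imaging or cold-damaged microtubules could also give that number.

I'd run these checks on your existing data first:

- Compare localization precision, background, blink density and imaging depth between groups, and check residual drift. Reanalyze with identical filters at matched depths. If isolated antibody spots are also broader after cold, suspect the imaging.
- Plot the distribution of widths, using perpendicular profiles averaged over about 300 to 500 nm of straight filament. Bundling should leave some 55 nm singles alongside a wider population, whereas a uniform shift suggests blur.
- Count localizations per micron. A pair should give approaching twice the signal of singles in the same image, although blinking and antibody access make this approximate.
- Look for thick filaments splitting into two normal ones, which is strong evidence. Double peaks alone are weaker, because one antibody-coated microtubule can show two walls about 35 nm apart.
- Measure total filament length per area. Cold depolymerizes many plant microtubules, so the average could rise simply because existing bundles survive while singles disappear. Ragged, fragmented filaments also point to disassembly.

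For the next experiment, process both groups together, image the same cell type and root zone, and alternate samples so that buffer aging affects them equally. Start fixing the cold roots at the treatment temperature, since microtubules can regrow within minutes of warming, and include untreated roots in cold fixative to control for fixation effects. Use several roots from each of three independent experiments, analyze blind, and treat roots rather than profiles as your replicates.

If the widths, signal and splitting all agree, you can reasonably report bundling. If they remain ambiguous, try nanobody labeling, or TEM if the claim is central. Until then, I'd write "increased apparent filament width, consistent with bundling."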